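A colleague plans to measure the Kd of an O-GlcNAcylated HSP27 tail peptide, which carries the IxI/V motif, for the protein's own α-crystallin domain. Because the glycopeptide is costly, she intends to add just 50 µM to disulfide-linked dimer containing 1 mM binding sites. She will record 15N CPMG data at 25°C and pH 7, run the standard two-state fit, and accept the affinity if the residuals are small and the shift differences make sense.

Neither check validates the affinity. Standard fitting gives both states one R2, and for IxI/V peptides on this domain that yields accurate shifts alongside a Kd about ten times too large. The sugar cannot be assumed to change this. She should budget for an HSQC titration to around 95% saturation and compare Kd values. If they conflict and groove peaks fail to recover, she should recheck both concentrations, lock the bound population at roughly peptide/(sites + titration Kd), release the bound R2, and quote the titration's affinity.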